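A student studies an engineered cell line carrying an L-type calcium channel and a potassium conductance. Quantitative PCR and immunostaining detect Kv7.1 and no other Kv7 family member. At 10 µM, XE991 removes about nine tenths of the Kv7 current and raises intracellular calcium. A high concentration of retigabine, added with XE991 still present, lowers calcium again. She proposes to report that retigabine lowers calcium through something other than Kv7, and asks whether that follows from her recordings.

Start with what produces the current. At a fixed voltage, the vehicle current is Iv = N × P × i, where N counts the channels, P is their open probability and i is the current through one open channel.

First, a blocker leaves a fraction u of that current, so Ix = u × Iv. Simple one-site binding gives u = 1/(1 + concentration/IC50), although measured inhibition is preferable because real channels can depart from this curve.

Second, an opener multiplies the surviving current by a factor F at that voltage. Treating the drugs as roughly independent gives Ir ≈ F × u × Iv.

Third, recovery is the current regained divided by the current lost:

(Ir − Ix)/(Iv − Ix) ≈ u(F − 1)/(1 − u).

This reaches one when u × F reaches one. At that point the opener can undo the blocker's effect entirely through their shared channel.

Fourth, ask when that condition holds. Kv7.5-containing channels keep around half their current in 10 µM XE991, so a doubling restores it and anything more overshoots baseline. In cells dominated by them, a persisting retigabine response would not establish a second target. Kv7.4 keeps under a fifth and is barely rescued.

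Fifth, insert the student's values. Her only subunit is Kv7.1, and her measured u is about 0.1. Retigabine does not activate Kv7.1, so F is at most one. The product is at most about 0.1, and no recovery is predicted.

Her ordinary reading is therefore right, and she can report an effect outside Kv7. The calcium channel is a candidate, though this argument does not identify the target. Experience with these drugs is not uniform across labs, so anyone reusing the calculation should check u in their own cells, as she has.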